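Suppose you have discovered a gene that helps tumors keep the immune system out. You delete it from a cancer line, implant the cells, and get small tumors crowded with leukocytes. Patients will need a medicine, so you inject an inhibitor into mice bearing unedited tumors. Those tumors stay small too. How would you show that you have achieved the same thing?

Most people reach for a reporter, show that efficacy disappears with the target and returns with rescue, and weigh the mice. Those are useful controls, but none measures immunity. Your injection also reaches white cells and their precursors. A compound that harms dividing cells could restrain the cancer and thin its infiltrate together. With acriflavine, be prepared for about half the leukocytes, although deleting its target Ago2 can multiply them. That expectation has a slim basis, and experience differs between labs, so test it in your model.

The decisive move is to take away T and B cells. Run both interventions, with their controls, in normal and Rag2-deficient mice. Express mean volume as a fraction of control, and test whether host changes the effect on log volume. A benefit that needs adaptive immunity will disappear.

Then count CD45+ cells and subsets per milligram, at about five days and again later. Follow any loss into blood, spleen and treated knockout tumors. Your drug earns the name of substitute only by matching both the immune requirement and the direction of infiltration.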